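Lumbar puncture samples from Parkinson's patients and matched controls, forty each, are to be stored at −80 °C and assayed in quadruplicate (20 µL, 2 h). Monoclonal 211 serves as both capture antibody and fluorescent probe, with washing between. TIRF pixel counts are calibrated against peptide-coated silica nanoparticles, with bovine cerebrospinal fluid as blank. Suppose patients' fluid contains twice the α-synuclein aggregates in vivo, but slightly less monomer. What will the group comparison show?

The first chance for the measured material to change is at the needle. Red cells are rich in α-synuclein, and slight blood contamination can substantially raise the total in cerebrospinal fluid. Most of that protein, however, is not aggregated. A monomer captured by 211 has its only epitope occupied and cannot bind the probe. Blood would have to contribute multimers at levels rivalling the endogenous ones, and mainly in one group, to erase or create a twofold difference. That is unlikely with clear samples centrifuged before freezing, and a haemoglobin measurement can flag exceptions.

During storage and capture, some aggregates will stick to tubes, and many will remain unbound after two hours and be washed away. With identical handling and a single thaw, these losses should be similar fractions in both groups. Monomer also competes for capture sites, so having less could favour patients. But roughly 100 pM in 20 µL is only about 2 fmol, against roughly tens of femtomoles of antibody in a coated well. A slight monomer difference should barely alter capture, and washing removes free monomer before it can consume probe.

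At detection, retained aggregates bind several probes and become bright pixels. Human anti-mouse antibodies can also bridge capture antibody and probe, which the bovine blank would not reveal. This could produce occasional false high values, worth checking with excess irrelevant mouse IgG, but it is unlikely to overturn the comparison across forty people per group.

The patients should therefore read higher, approaching twice the control level if aggregate sizes are similar and the signals are above the quantification limit. Residual background may compress the ratio somewhat, and individual values will probably overlap considerably. The slightly lower monomer will neither hide nor reverse the increase. The concentrations should be reported as nanoparticle equivalents, which support the group comparison without being absolute aggregate counts.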